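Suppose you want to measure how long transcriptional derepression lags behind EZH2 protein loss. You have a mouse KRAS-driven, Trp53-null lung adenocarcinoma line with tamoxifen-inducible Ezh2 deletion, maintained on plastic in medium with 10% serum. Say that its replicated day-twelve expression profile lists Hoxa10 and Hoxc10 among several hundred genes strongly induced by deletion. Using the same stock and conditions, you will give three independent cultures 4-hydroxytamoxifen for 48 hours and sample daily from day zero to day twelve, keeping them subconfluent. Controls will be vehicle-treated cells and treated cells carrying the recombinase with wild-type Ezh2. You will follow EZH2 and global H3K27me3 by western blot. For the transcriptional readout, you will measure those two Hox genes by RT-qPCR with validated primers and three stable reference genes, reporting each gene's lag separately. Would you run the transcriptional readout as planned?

A lag can only be measured for a gene that responds, and losing EZH2 does not guarantee that. Many Polycomb targets stay silent because other repression persists or the necessary activators are absent, and Hox genes vary greatly in this respect between cell types. Here, though, both genes were strongly induced in a replicated profile of this line, and I am using the same stock and conditions. I have direct evidence that both should rise within my twelve days.

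Is daily sampling fine enough? After deletion, existing EZH2 must decay, and H3K27me3 must then fall, largely by dilution through cell division. I expect that to take days, and keeping the cultures subconfluent should let it proceed. Recombination spread over the 48-hour treatment will blur the start, but I am timing from measured protein loss, so I need not assume when deletion happened. I will obtain a population average good to about a day, which suits the question.

Tamoxifen or recombinase activity could alter expression, but the treated cells with wild-type Ezh2 would show that, and the vehicle series would show drift in culture. Validated primers and three stable references leave little concern about normalization. If the starting transcripts are undetectable, their first appearance will partly reflect assay sensitivity. The full curves let me handle that by timing each rise against a fixed fraction of its day-twelve level, without assuming that level is a plateau.

Two Hox genes cannot represent several hundred induced genes, and global H3K27me3 need not track the mark at either promoter. I am reporting each gene's delay separately, however, and that measurement holds even if part of the delay is indirect. Sequencing every time point would add considerable cost to answer a broader question than mine.

I am confident that both genes will respond, though much less sure on which day, and that is what the experiment is for. I would run the RT-qPCR readout as planned.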